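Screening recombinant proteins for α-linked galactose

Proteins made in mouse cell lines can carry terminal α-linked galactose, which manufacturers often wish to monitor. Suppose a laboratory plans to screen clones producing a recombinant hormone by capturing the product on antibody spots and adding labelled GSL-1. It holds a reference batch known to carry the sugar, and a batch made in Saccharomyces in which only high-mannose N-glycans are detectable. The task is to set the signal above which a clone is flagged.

A negative control has to be chosen by its measured binding. The yeast batch is the obvious candidate, but the absence of a lectin's textbook ligand does not guarantee the absence of signal. GSL-1, like ECL and EEL, can bind denatured human GGT1 made in Pichia, whose detected N-glycans are all high-mannose. The reason is unsettled, and results differ between laboratories. A hormone from another yeast may or may not behave this way. If it does, the threshold will be too high, and clones carrying α-galactose may be passed as clean.

Qualify the control before screening.

1. Prepare the yeast batch and the positive reference at two or three inputs spanning the screening range. Include the highest input, since unwanted GSL-1 signal can grow with loading.
2. Run both, together with buffer alone, in triplicate using the lectin lot intended for the screen.
3. Probe parallel wells with an antibody to confirm equal capture. A poorly captured control can look negative for the wrong reason.
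4. Pass the yeast batch if it stays at background throughout while the reference binds.
5. If it fails, the first alternative to try is mouse-cell hormone treated with α-galactosidase. Verify the digestion, then repeat steps 1 to 4 with this material.
6. Calculate a starting cutoff as the mean of the passing control's replicate wells plus three standard deviations.

Unexpected binding could also make a mannose-rich product appear galactosylated. Where a decision rests on that assignment, compare α-galactosidase, Endo H and mock digests. Signal lost with galactosidase indicates galactose, signal lost only with Endo H implicates high-mannose glycans, and signal remaining after verified digestion suggests another source.

Qualification applies to one lectin and should be repeated for each new lot. Use the yeast batch if it passes, and otherwise postpone flagging clones until a replacement has passed.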